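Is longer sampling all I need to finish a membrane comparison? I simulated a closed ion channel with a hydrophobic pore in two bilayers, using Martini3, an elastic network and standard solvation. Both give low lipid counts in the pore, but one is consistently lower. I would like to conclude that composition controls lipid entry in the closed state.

**Best answer:** Count the pore water first. A pore that dries atomistically can stay wet in your model even through long runs. Drying may admit far more lipid and erase your difference.

Run each bilayer both wet and dry, with otherwise identical settings. Remove cavity water and keep it out with a water-only potential, V = ½k(R − r)² for distances r < R from the cavity centre, sized to empty only the cavity. Report the membrane difference for each condition. Evidence is limited to one channel, so let your paired runs decide.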